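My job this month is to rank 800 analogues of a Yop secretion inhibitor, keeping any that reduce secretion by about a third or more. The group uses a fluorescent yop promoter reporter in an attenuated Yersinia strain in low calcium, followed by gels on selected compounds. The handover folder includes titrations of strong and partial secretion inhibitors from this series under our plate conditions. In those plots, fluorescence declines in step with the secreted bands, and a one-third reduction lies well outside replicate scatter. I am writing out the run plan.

What could make me lose a useful analogue? Promoter reporters sense secretion through feedback, and that feedback can stay silent until the block reaches something like 70%. When that happens, weaker inhibitors look like vehicle and every compound needs a direct secretion assay. However, that threshold has little evidence behind it, and local calibration takes precedence. The plots in my folder show this reporter following partial inhibition, in this series, down to the level I care about. The group's usual order of work is sound.

1. I will keep the strain, medium, dose range and timing used for those titrations, since the calibration applies to those conditions.

2. Each plate will carry vehicle, a secretion-null mutant and one of the partial inhibitors. If the partial control fails to separate from vehicle, I will repeat the plate.

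3. I will subtract compound fluorescence and divide by cell density to obtain F. My score will be 1 − (F_analogue − F_null)/(F_vehicle − F_null), which I can convert to estimated secretion inhibition with the existing curve.

4. I will select analogues at or near one-third inhibition and above, leaving a margin for noise, and retest them as dilution series.

5. After excluding toxic compounds, I will confirm the selection on gels of native secreted proteins. I want to see translocators and effectors, because they need not be inhibited equally.

6. To catch a change of mechanism, I will read confirmed analogues in high calcium at 37 °C, with an lcrF deletion to establish that fluorescence can go lower. A response seen only in low calcium fits feedback. A response in both sends me to check unrelated genes and virulence plasmid copy number.

7. The best analogues will go into a translocation assay, with inspection of the host cells for damage.

I see no reason to build a second primary assay for these 800 compounds.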